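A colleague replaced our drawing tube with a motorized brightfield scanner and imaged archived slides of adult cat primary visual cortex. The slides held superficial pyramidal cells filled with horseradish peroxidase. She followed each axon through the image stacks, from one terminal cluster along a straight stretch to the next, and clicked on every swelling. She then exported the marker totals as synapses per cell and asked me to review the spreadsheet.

The totals need converting, because a scanner cannot see vesicles any better than a drawing tube can. Nearly every cluster swelling forms a synapse, but only about half of those on the straight links do. The others hold mitochondria without vesicles. Tag each marker by compartment, then calculate synapses as cluster swellings + 0.55 × linking swellings. The linking factor rests on little material, so also report results at 0.4 and 0.7. Record the smallest swelling you accepted, since the factor probably shifts if the scanner reveals fainter ones.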